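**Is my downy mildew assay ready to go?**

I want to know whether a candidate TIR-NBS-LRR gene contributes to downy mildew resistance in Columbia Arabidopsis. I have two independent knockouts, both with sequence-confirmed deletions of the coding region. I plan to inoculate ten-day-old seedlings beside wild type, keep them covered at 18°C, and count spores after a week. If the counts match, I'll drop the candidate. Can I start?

**Best answer**

Most people would ask about leaky alleles, but your deletions settle that.

Notice instead that you remove one component and score only the end result. When two things can each sustain a result, losing one may change nothing. The adhesion protein vinculin is held shut by two contacts, and weakening just one leaves it too closed to form droplets with its partner, talin.

Another receptor could similarly keep your spore counts down, and you'd discard a working gene.

In Columbia, temperature can decide this. Plants lacking RPS4 can resist bacteria carrying avrRps4 normally at 22°C but be fully susceptible at 24°C, partly because SNC1 compensates when cooler. Labs disagree on this, and for mildew it's only a suspicion. So before dropping anything, pilot 22°C and 24°C alongside 18°C, holding light and humidity steady. Include a susceptible accession, since warmth can hinder the mildew itself. Look for a temperature where that control sporulates, wild type resists and the knockouts don't, and repeat any difference independently.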